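Flow cytometry for Siglec-1 is meant to tell how much of this immune receptor a cell carries. I read that the receptor clings to sugars on its own cell, so antibody 7-239 misses some of it despite binding tightly. Antibody 7D2, against the same domain, is hardly affected.

HIV vaccine screening has a related trap. An envelope protein can be abundant, yet barely stain with antibodies to its receptor-binding site, because a sugar chain is in the way. Expression has to be measured at other sites.

My takeaway is that two good antibodies can disagree when something screens the spot that one of them needs.

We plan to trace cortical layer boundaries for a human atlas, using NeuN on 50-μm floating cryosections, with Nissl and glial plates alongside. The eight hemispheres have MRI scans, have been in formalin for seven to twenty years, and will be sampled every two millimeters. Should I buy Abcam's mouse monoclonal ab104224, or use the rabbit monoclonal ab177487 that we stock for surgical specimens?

I'd be carrying an antibody's reputation into material where its site may no longer be open. NeuN is my receptor, and accumulated crosslinks are probably my sugars, though that mechanism hasn't been shown. If only scattered neurons stained, I'd misplace boundaries or waste irreplaceable series. And I have no equivalent of simply clipping sugars off, since staining can fail even after heat retrieval.

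Neither the analogy nor clonality says which antibody survives. That comes from performance in old cortex, where ab104224 can show all layers after twenty years, and ab177487, strong at one year, can be almost blank from five. All my hemispheres are past that point.

I'll buy ab104224. Because the picture across labs is mixed, I'll first try the seven- and twenty-year tissue, with 20 minutes of hot pH 6.0 citrate and 18 hours in antibody at 1:5,000. I'll watch both develop and settle on one nickel-DAB time, around ten minutes. Each plate will state its fixation duration, since older ones may be paler for NeuN, Nissl and Iba1 but darker for GFAP.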